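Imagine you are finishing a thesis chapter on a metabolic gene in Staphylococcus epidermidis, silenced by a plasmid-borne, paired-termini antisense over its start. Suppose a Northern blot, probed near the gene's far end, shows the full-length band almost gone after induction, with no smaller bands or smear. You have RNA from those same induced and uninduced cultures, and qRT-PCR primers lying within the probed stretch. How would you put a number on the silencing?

You would use the primers you have, and it is worth seeing why.

Antisense of this kind can nearly erase the qRT-PCR signal where it binds while leaving the signal further along much as it was. Someone measuring only downstream then calls a good construct a failure. Different labs have had different outcomes, so with an uncharacterised construct you would check, using a primer pair across the edge of the binding site, a downstream pair and a mixture of induced and uninduced RNA.

But that false negative requires downstream RNA to remain in the sample. Now think about your blot. The probe recognises the very stretch that your primers amplify. Had the transcript stayed whole, you would see the full-length band. Had a piece survived, you would see something smaller. That RNA has largely gone, in these same cultures, and your primers will register its loss.

So proceed in the ordinary way. First, treat the RNA with DNase and check its quality. Second, reverse-transcribe equal amounts from each culture, keeping controls without reverse transcriptase to reveal leftover DNA. Third, use a dilution series to confirm that target and reference primers both amplify with close to a doubling per cycle, and make sure that the reference holds steady on induction. Fourth, run all your biological replicates, with no-template wells, and check for a single product.

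Fifth, subtract the reference Ct from the target Ct in each sample. Take the induced value minus the uninduced value, and you have ΔΔCt. The fraction remaining is 2^(−ΔΔCt), and one minus that fraction, times a hundred, is your percentage knockdown. Work out the spread on the Ct scale before converting.

Put that figure beside the blot, with the harvest time and primer position. For this chapter, the downstream pair is all you need.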